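Why would adding something helpful give less of what I want? I have been reading about guanidine synthesis, where the base tetramethylpiperidine is added to help couple a secondary amine. Being a secondary amine itself, it captures some of the reactive intermediate, and the yield falls.

I also read about the drug transporter OCT1. A second substrate outside the cell ought to hasten export of a preloaded drug, yet can slow it, possibly by entering and occupying the transporter's inner face. Both additions seem to bring another claimant to something scarce.

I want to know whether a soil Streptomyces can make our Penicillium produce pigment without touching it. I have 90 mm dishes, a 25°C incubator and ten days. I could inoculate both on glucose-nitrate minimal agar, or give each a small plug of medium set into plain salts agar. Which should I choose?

Feeding the whole dish multiplies the receivers without guaranteeing more signal, so each may get too little. Any inducer would correspond to the intermediate or the transporter, and the rivals would be additional hyphae. I could wrongly decide that nothing diffuses. Here the rival is the fungus itself, so I must limit it instead of replacing it.

Aspergillus nidulans barely shows induced colour when dense, even on minimal medium, possibly for this reason. For Penicillium that is only a suspicion, but I'll take the plugs. I'll omit carbon and nitrogen from the bulk agar, fill two 15 mm wells with each organism's medium, and try several separations. Fungus-only plates should show whether it spreads thinly without colouring from hunger, and a few minimal plates will show whether the layout matters.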